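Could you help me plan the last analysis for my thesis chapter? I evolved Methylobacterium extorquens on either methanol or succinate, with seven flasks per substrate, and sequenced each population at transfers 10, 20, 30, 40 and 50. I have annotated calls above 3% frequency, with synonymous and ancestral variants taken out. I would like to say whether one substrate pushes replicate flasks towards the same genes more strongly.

Start by marking which exact mutations turn up at two or more transfers in the same flask. Convert those into one gene list per flask, and make a companion list from all calls. You need both because single sightings unique to a flask drag overlap down, and a substrate with more of them can seem less parallel for that reason alone. Your 3% limit lets brief excursions through, and a chance-overlap adjustment would not cancel their effect.

Next, divide shared genes by total distinct genes for every pair on the same substrate. Take the difference between substrate averages under each listing, and test it by repeatedly reallocating the fourteen flasks into groups of seven.

Put the two differences side by side in your chapter. If the gap fades and the lower-scoring substrate has more genes supported only by single sightings, these probably account for it. Check those counts against coverage and sequencing batch too, and see whether adding back abundant mutations new at transfer 50 alters the answer.

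Use the repeatedly detected mutations for statements about lasting change, remembering that a nonsignificant gap does not demonstrate equality.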